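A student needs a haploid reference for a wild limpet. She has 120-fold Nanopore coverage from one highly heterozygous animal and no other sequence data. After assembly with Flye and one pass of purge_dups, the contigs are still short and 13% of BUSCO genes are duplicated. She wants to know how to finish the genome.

**Why would further purging fall short?**

Divergent alleles fork the assembly graph, which both duplicates loci and breaks contigs. Deleting redundant allelic contigs (haplotigs) leaves the breaks. Removing their reads lets the assembler rebuild those regions with fewer forks.

**What should she do?**

Provided half her coverage is enough to assemble, she should align her reads to the whole draft, flagged haplotigs included, using LAST and last-split. She discards reads assigned to haplotigs, keeps all others, even unaligned ones, and reruns Flye from scratch. She repeats this until purge_dups flags no haplotigs. Its cutoffs need resetting each round, because filtered regions drop to about half depth.

**Which assembly should she polish?**

She should choose the round that best balances contig N50 and low BUSCO duplication without appreciable loss of completeness. That may not be the last. Her original reads should map to this haplotype mosaic at mostly full depth. Evidence for the method is limited to a few tunicate assemblies, so she should confirm that it beats her once-purged draft.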